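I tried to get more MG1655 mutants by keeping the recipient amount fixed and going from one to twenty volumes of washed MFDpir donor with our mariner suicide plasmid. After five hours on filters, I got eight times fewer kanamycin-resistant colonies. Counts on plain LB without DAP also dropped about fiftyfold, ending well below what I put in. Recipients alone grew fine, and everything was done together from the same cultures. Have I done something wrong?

Your handling was probably fine, but twenty volumes is too much donor, and it looks to be killing the recipients. MFDpir can't grow without DAP, so those LB plates count MG1655, and ending well below input means cells were lost, which competition for nutrients alone wouldn't explain. The likeliest cause is lethal zygosis, in which many donors mating with one recipient damage its envelope. Natural RP4 limits repeat mating by expressing its entry-exclusion gene, trbK, in the new host, but standard suicide vectors lack it. Your numbers fit that, as mutants per surviving recipient rose about sixfold while survivors fell fiftyfold.

Go back to 1:1 and get more mutants by making more filters, or spreading the mixture over a larger area at the same cell density. For the next attempt, compare donor to recipient ratios of 1:3, 1:1 and 3:1 by OD, using washed mid-log donor on LB with 300 µM DAP at 37 °C. Harvest at one, two and five hours, and plate dilutions on LB with and without kanamycin, omitting DAP. Choose by total mutants per filter, favouring the shorter mating if yields are close, since it gives fewer siblings.

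If you want to use more donor, add trbK with an E. coli promoter and ribosome-binding site inside the transposon, so it is expressed in recipients. It will stay in your mutants and may affect fitness or later RP4 matings. Placing it on the backbone avoids that, but protection from there is unproven. Compare survival and mutant counts with and without trbK at 1:1, 10:1 and 20:1, as it may only stop yield falling and may not cope with 20:1.

Two other causes are worth a quick check. Twenty times more donor brings more residual antibiotic, so wash it three times if it was grown with selection. Alternatively, the donor stock could carry a phage or produce a colicin. Spot filtered supernatant from an antibiotic-free donor culture, and separately your final wash, onto an MG1655 lawn. Plaques or clearing from the culture supernatant call for a fresh donor stock, while clearing from only the wash suggests antibiotic carryover. If both are negative, contact-dependent killing is the best explanation. Also compare counts across dilutions, because a heavy donor load on the plates can hide colonies.

Once you have a good condition, pool enough parallel matings to reach your target, freeze in 15% glycerol, and titre a thawed aliquot before the big plating. If tuning doesn't improve things, your original 1:1 protocol already works and only needs multiplying up.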